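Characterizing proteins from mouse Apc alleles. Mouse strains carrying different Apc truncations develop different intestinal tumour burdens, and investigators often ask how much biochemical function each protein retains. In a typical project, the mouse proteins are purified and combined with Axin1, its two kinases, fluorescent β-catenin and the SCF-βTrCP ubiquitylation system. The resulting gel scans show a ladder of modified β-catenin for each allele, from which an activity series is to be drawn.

Ubiquitylation in such mixtures is more sensitive to GSK3 inhibition when APC is absent than when it is present. This difference is useful because, at full kinase activity, Axin1 alone supports enough conversion to mask differences between alleles. A partial block in every compared reaction lowers that background and can expand wild-type stimulation to approximately sixfold.

A reasonable starting condition is 5 µM CHIR-99021, 5 mM ATP and 30 minutes. These values are not established across systems, so mouse proteins need their own titration, from 0 to 20 µM with solvent held constant. The best dose maximizes the wild-type to no-APC ratio while preserving measurable background and unspent substrate. Since the reaction continues at such doses, a true negative requires kinase-dead GSK3β.

For each lane, f is the proportion of β-catenin fluorescence above the di-ubiquitylated band. Retained activity equals [f(allele) − f(no APC)]/[f(wild type) − f(no APC)], averaged over three independent experiments. The scores support broad classes, and they cannot reveal defects that depend on factors found only in the animal.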